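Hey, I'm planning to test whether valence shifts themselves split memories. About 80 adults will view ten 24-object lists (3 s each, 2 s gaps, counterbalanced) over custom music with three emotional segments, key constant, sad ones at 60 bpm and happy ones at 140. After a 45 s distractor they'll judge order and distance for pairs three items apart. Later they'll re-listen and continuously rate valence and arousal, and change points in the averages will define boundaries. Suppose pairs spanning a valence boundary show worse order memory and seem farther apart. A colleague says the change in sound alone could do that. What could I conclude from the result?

I'm imagining myself as a participant, seeing an object every five seconds while slow, sad music plays. Partway through the two-minute list, the pulse jumps from one beat a second to more than two. I notice almost immediately, orient to it and register that a new section has begun. I probably become more alert, and over the next few seconds I may feel happier. A tested pair spans roughly 15 to 20 seconds, so all of that falls between its two objects.

Would the sound change be enough without the feeling? Even neutral changes in background context can weaken order memory and stretch remembered distance, and a 2.3-fold tempo change is hardly subtle. It could plausibly produce the whole effect. Holding key constant leaves it intact.

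When I re-listen, I move the valence rating at those same transitions, so the averaged change points largely relabel the tempo changes. My arousal rating probably moves there too. Adjusting for it would help little when the changes nearly coincide, and it would not remove the acoustic difference.

I could conclude that musical transitions accompanied by valence shifts segment memory, but I could not conclude that valence itself does it. My colleague is right. To separate them, I would add equally noticeable tempo changes that leave valence steady, plus valence shifts at fixed tempo, using mode or harmony, alongside neutral harmonic changes. I would pilot these for perceived change and arousal. A larger memory effect at valence shifts than at those matched transitions would support the claim.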